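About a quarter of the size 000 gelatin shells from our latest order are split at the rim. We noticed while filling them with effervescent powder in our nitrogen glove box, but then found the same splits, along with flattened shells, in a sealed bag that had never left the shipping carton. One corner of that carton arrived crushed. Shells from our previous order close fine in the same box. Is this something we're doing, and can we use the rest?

This looks like shipping damage, and nothing you describe points to your handling. Split and flattened shells in an unopened bag, inside a carton with a crushed corner, are strong evidence that they were squashed in transit. Dry nitrogen can make gelatin brittle, but that bag never entered your glove box, and your previous shells close fine there. We're sorry they reached you like this.

Please send us the order and lot numbers, with photographs of the carton, shipping label and damaged shells, so we can arrange a replacement and take it up with the carrier. Keep the packaging and leave any unopened damaged bags sealed. Include the date you need the new shells by, and set aside any capsules you have already filled from this order.

We wouldn't use the rest for dosing, stability studies or pressure measurements. With a quarter visibly split, others may have hairline cracks that let moisture reach your powder or make a capsule open early. Use your previous order for that work until the replacements arrive.

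For practice fills or setting up equipment, you can sort out the better ones, starting with bags furthest from the crushed corner. Separate each cap and body, inspect the rims with a magnifier against a bright light, and reject any with cracks, white stress marks or an oval opening. Then close about 20 empty shells and inspect them again. If they lock cleanly without splitting, the sorted shells from that bag should be fine for those jobs, and you can keep your usual filling procedure.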